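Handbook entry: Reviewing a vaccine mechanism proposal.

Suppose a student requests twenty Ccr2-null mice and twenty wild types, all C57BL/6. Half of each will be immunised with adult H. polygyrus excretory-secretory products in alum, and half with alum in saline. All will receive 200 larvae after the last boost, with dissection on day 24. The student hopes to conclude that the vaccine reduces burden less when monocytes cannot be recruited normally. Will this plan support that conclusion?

Establish which groups will survive before approving the full cohort. As written, the plan cannot support the conclusion. At this dose, alum-only knockouts die or need culling with intestinal bleeding on days 7–9, leaving no baseline from which to calculate protection in that genotype. Immunised knockouts survive and clear their luminal worms.

1. Give the intended dose to a few alum-only and immunised knockouts and their co-housed wild-type littermates. This reveals vulnerable groups while few animals are at risk. If the proposal adds a depleting drug, include uninfected depleted mice, and allow for losses despite immunisation: about two-thirds of vaccinated, challenged mice can die after clodronate.
2. Monitor to day 14 under agreed humane endpoints. Check most often on days 6–10, which bracket the expected losses.
3. Note who becomes ill, because the pattern directs the response. Bleeding confined to infected deficient mice marks groups you may lose. Illness without infection implicates the treatment, while illness in undepleted wild types implicates the dose or colony.
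4. If only alum-only knockouts are vulnerable, make immunised knockouts versus immunised wild types the main comparison. Keep alum-only wild types to show that the challenge took. Inspect the gut wall as well, since live worms can remain there when the lumen is empty.
5. If the vulnerable group is essential, first try sampling it and its comparators on days 5–6. This precedes the losses and measures establishment, but not expulsion. For late counts, pilot a lower dose in all groups to learn whether it prevents deaths.
6. If every pilot mouse stays well, retain four groups and keep watching, since a small pilot rules out only high mortality.
7. Put survival beside every worm count, because a few survivors may misrepresent their group.

Approve the pilot now, and have the student reframe the aim as whether luminal clearance after vaccination persists without CCR2.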